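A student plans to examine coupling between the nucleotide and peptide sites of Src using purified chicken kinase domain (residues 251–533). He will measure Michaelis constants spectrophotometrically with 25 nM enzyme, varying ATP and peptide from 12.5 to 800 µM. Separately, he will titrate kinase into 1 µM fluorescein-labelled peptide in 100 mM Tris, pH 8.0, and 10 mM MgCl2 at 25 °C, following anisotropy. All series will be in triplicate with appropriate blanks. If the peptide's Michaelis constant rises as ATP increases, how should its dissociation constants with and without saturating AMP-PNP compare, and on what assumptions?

A peptide KM that rises with ATP suggests that nucleotide weakens peptide binding, provided binding equilibrates quickly relative to turnover. Otherwise, catalytic and product-release rates can shift KM without changing affinity, which is why his separate binding measurement is useful.

Fluorescein could add its own contact with the kinase, and concentrated protein or storage glycerol could raise anisotropy nonspecifically. Effects shared by both titrations are unlikely to reverse their order, and competition with unlabelled peptide would confirm that the signal reports the peptide site. At pH 8.0 the dye is well ionised, and 1 µM probe should be well below the dissociation constant.

AMP-PNP also binds magnesium, but roughly 1 mM would leave most of the 10 mM free. Trace ATP or slow transfer from the analogue could phosphorylate the probe at high kinase concentrations and mimic weaker binding. That would require converting much of the probe, so clean analogue and prompt, stable readings are reasonable protection.

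Removing the regulatory domains might change the coupling relative to full-length Src. However, both measurements use the same construct, which contains both sites, so truncation cannot spoil this comparison.

He should expect a higher peptide dissociation constant with saturating AMP-PNP than without it, indicating negative cooperativity. This assumes near-equilibrium, random-order binding, that AMP-PNP mimics ATP, that the labelled peptide binds like the substrate, and that the kinase stays in the same phosphorylation state. The fold change need not match the KM shift exactly, and he will need enough kinase, possibly hundreds of micromolar, to define the weaker curve.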